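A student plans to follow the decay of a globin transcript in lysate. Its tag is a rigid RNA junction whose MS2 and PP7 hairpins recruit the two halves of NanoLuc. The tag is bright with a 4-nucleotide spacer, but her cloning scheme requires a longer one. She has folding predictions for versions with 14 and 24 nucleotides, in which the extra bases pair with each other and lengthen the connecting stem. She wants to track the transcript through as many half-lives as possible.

The extra bases supply both strands of the stem, so it takes two of them to make one helical step.

Question 1: Which version should stay detectable longer?

The 24-nucleotide version should. Each added pair contributes about 33 degrees and 0.28 nm. Its ten added pairs give 330 degrees, nearly restoring the bright orientation, although the extra 2.8 nm will cost some light. The shorter version adds five pairs, or 165 degrees, and may start near background, leaving no decay to measure.

Question 2: Why might she choose wrongly?

Applying 33 degrees to each nucleotide makes the shorter version look like a full turn. She might also trust flexible protein linkers to correct its orientation, which they are unlikely to do.

Question 3: What should she check before fitting half-lives?

This prediction rests on one scaffold family, so she should confirm the dip and recovery across at least 20 added nucleotides at matched RNA amounts. She should also titrate the transcript, because excess RNA separates the reporter halves and would distort the decay curve.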